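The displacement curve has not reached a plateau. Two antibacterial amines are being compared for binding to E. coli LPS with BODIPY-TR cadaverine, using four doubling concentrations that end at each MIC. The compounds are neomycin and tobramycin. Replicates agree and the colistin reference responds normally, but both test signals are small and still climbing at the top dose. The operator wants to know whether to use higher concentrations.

Go higher. Caution above the MIC applies to surfactant-like compounds, such as long-tailed monoamines, whose signal can fall again, probably because they form mixed micelles with LPS that quench released probe. Neomycin and tobramycin are hydrophilic polycations with no lipid tail, so that cause is absent. Extend both series in twofold steps toward a plateau, keeping LPS, probe, buffer and incubation time constant. Subtract the LPS-plus-probe baseline, express each increase as a percentage of that with excess colistin, and fit and compare the curves in molar units as usual.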